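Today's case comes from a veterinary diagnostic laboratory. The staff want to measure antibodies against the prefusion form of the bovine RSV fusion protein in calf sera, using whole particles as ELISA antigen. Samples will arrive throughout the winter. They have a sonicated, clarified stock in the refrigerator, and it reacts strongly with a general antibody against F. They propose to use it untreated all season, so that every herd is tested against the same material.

Ask yourselves what that strong signal proves. It shows that F is present, but says nothing about its shape. F refolds by itself, permanently. In human RSV A2, prefusion F can be scarce after sonication and almost gone after three days in the refrigerator. Leaving out the fixative does not protect it. Evidence is limited even for A2, and bovine virus may differ, so we will measure.

First, find a prefusion-specific detector and one that recognizes both shapes. AM22 and motavizumab do those jobs for A2, but confirm that your pair binds bovine F and that the capture antibody blocks neither. Titrate the sample alongside stabilized bovine prefusion protein. For each detector, pick an absorbance in the linear range, and multiply the corresponding standard concentration by the corresponding sample dilution factor. Divide the prefusion concentration by the total concentration.

Second, let that ratio decide when to harvest. Around 60 hours after infection is a starting point borrowed from A2. Scrape and clarify cold, with no sonication, and measure immediately. Anything left unfixed should be used that day.

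Third, because this laboratory needs a winter's supply, fix the material straight away. Freshness matters most, as formaldehyde cannot reverse refolding. Run a concentration series around 0.05%, with an untreated control, for 12–24 hours at room temperature. With A2, roughly 0.01% is too weak to stop decay, and roughly 0.3% ruins binding by both detectors.

Fourth, select the middle of your own window, where the ratio is high and total F is retained. Write down whether you mean formaldehyde or formalin. Dialyze into high salt, such as 550 mM sodium chloride, since low salt may encourage refolding. Freeze at −80 °C and confirm inactivation independently, because binding tells you nothing about infectivity.

Finally, follow fresh, aged and fixed aliquots over the storage period. If only the prefusion signal drops while the standard still works, the conformation has been lost. If both drop, look for overfixation, missing antigen or failed capture.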